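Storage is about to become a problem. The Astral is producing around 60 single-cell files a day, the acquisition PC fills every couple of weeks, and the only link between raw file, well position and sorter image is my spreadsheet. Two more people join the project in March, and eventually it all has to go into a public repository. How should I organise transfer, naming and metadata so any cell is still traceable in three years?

Give every cell a permanent ID that links its raw file, well and image, and replace the spreadsheet with a manifest built by script.

- Name runs like SCP_P0042_B07_R01, for project, plate, well and run. Barcode the plates, never reuse numbers, and generate the acquisition queue from the sorter export so nobody retypes anything.
- Keep one manifest row per run, including blanks and QCs. Record cell ID, sample, condition, sort date, operator, diameter, image path, run order, column, method version, checksum and any exclusion reason. A TSV in Git is enough, unless simultaneous editing calls for a database.
- Acquire locally and copy closed files nightly to institutional storage with robocopy or rclone, with failure alerts. Delete local files only once checksums match and a second, independent copy exists.
- Keep raw files read-only, in plate folders with the complete sorter output. Archive the FASTA, settings and software version with each search.
- Budget for up to 22,000 files a year. At 5 GB each, that would be 110 TB per copy, so move finished plates to cold storage.

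Use SDRF-Proteomics fields now to simplify PRIDE submission. Images can go to the BioImage Archive under the same IDs. Map existing filenames to IDs without renaming them, and back up the sorter PC this week.

Before March, have a colleague trace and restore five random cells using only your written instructions.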